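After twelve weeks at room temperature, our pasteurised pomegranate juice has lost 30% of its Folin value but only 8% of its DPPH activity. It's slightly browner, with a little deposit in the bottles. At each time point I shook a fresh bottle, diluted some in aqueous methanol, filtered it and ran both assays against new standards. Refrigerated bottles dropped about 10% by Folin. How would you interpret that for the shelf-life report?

I'd report a temperature-dependent loss of soluble Folin-reactive material, most likely because phenolics are oxidising, polymerising and partly precipitating. That fits the browning, the deposit and the smaller refrigerated loss. Although you shook the bottles, filtering removed anything that didn't redissolve in the methanol before it could react, so 30% may overstate the loss from the whole juice.

DPPH activity can hold up better because ellagitannins supply much of it, and their breakdown products still scavenge radicals. However, the two assays usually track fairly well in pomegranate, so check that 8% before quoting it. If the DPPH was nearly exhausted, a large loss would look small. Look at your raw readings, then run three dilutions giving about 20 to 70% inhibition, with a fixed reading time. Matching Trolox equivalents, with day-zero readings also in range, would support the result. If day zero was saturated, use a frozen retained sample or report only the comparison with refrigerated juice.

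To see how much is in the deposit, run Folin on a shaken, unfiltered dilution and filter just before reading, so the solids can contribute colour. Treat standards and blanks alike, and compare with your usual order for both storage temperatures. Alternatively, centrifuge a measured volume of shaken juice, dissolve the pellet in a little DMSO, dilute it and run Folin against a matched blank. Recovering much of the missing value points to precipitation, while little recovery favours chemical change. If the recipe includes added ascorbic acid, measure that separately, since its decay also lowers Folin.

Provided the DPPH check passes, you could write: "After twelve weeks, Folin-reactive content of the filtered extract fell by 30% at room temperature and about 10% under refrigeration. DPPH activity fell by 8% at room temperature. Slight browning and sediment were consistent with phenolic oxidation and precipitation." Add the actual temperatures and replicate variation, as 8% may be close to your between-run scatter.

These figures alone don't set a shelf life. Base that on microbiology, sensory acceptance and any declared polyphenol content. For the next trial, use three bottles per point, freeze day-zero aliquots and add anthocyanins by the pH differential method, because colour may well fail first.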